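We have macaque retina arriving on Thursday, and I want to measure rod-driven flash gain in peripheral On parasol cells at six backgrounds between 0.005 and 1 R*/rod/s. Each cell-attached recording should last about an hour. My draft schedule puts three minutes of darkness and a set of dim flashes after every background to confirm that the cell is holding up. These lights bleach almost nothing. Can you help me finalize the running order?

Replace those dark checks with a background near 0.05 R*/rod/s. Darkness engages a circuit nonlinearity that reduces small responses, and it appears weaker after exposure, even with trivial bleaching. A fading cell could look steady, or a healthy one could seem to drift. Recovery time is poorly known, so three minutes may not reset it.

1. Start with fresh, fully dark-adapted tissue. Look for about 4–5 spikes to 0.001–0.002 R*/rod.
2. Finish all dark measurements now, at several flash strengths.
3. Go straight to 0.05 R*/rod/s and record responses to a fixed weak flash.
4. Alternate test backgrounds with that reference. Deliver 10 ms flashes once per second, adjusting test strengths for similar, unsaturated responses.
5. Calculate gain as the baseline-subtracted spike count divided by flash strength. Wait for gain to level off, although maintained firing may keep changing.
6. Reject stretches where reference gain shifts persistently beyond its trial-to-trial uncertainty.

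Report gain relative to both the reference and the initial dark measurement, naming the dark flash strength. Dark-normalized values just above one are normal at your lowest backgrounds.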